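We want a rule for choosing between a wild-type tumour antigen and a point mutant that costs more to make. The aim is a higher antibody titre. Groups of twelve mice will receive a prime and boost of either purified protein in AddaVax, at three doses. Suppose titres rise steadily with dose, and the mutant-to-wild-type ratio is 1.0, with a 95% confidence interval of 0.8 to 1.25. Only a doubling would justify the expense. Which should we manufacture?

A titre reflects both the antigen and the way it is delivered. With adenoviral delivery in mice, a variant can tie with wild type and yet raise more antibody as adjuvanted protein. Here the animals already receive adjuvanted protein. There are no transduced cells overproducing antigen and no adenoviral innate stimulation, the mice are boosted, and rising titres exclude a ceiling. The ordinary calculation therefore applies.

Influences on titre act roughly as multipliers, so take logarithms:

log titre = baseline + dose effect + b × M + error,

where M is 1 for mutant and 0 for wild type. Subtracting the group means at the same dose cancels the baseline and dose terms, leaving an estimate of b. Its antilog is the ratio of geometric mean titres, and the antilogs of its confidence limits bound the plausible gain.

It follows that a mutant should be rejected when the upper limit lies below the required gain. Here 1.25 is well below 2. Drop the mutant and manufacture the wild-type protein.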